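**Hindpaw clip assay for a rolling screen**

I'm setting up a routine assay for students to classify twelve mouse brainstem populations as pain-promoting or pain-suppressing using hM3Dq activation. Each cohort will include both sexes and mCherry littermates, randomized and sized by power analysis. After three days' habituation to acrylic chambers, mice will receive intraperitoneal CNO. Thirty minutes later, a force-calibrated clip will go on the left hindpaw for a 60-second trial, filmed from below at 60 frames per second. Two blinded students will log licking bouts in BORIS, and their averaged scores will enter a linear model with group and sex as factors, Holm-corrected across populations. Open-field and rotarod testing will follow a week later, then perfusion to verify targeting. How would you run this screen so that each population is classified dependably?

Licking a clipped paw reflects sustained pain, but it also requires a mouse to stop, turn and perform a coordinated mouth movement. Brainstem populations control arousal, freezing, escape, posture and licking itself, so activation can change the score without changing pain in the same direction. A sedated or frozen mouse will lick less. So may a mouse in greater distress that spends the minute jumping, shaking its paw or biting the clip. With licking as the only logged behaviour, a pain-promoting population could be labelled pain-suppressing, and agreement between scorers would not reveal the error.

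The open-field and rotarod tests could catch some of these effects, but no second CNO dose is specified. Activation wears off within hours, so normal performance a week later would say little about the animal's condition during the clip trial. The delay itself is harmless if activation is reproduced. Even then, those tests would miss defensive responses that emerge only when the clip is applied, which must be read from the trial footage.

Several other concerns are already covered. Conversion of CNO to clozapine affects the injected mCherry littermates too, and thirty minutes is a reasonable interval for activation. Calibrated force limits stimulus variation, while a single short trial avoids sensitization from repeated testing. Filming from below at 60 frames per second is adequate for licking bouts and gross movements. Controls within each cohort protect against drift as students change, and histology will identify missed injections.

The screen should run with two changes. First, score biting, paw shaking, escape and immobility from the same videos, classifying a population as pain-suppressing only when licking falls without being replaced by those behaviours. Second, run the motor tests after the same CNO dose and interval, treating populations with marked motor effects or spontaneous licking as unresolved. Across twelve brainstem populations, the risk of at least one misclassification seems substantial otherwise, and these changes are fairly likely to expose it.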